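Dear colleague,

A treatment chosen to make one change will sometimes make another, and its unplanned product can pass for the thing you were seeking.

Protein chemists meet this when they use a heavy tag to reveal extra sulfur on cysteines. A sample made entirely of linked pairs can run on the gel as tagged single subunits, probably because tagging severs a delicate sulfur bridge. An untagged portion reveals the pairs.

Synthetic chemists meet it when removing methyl caps from two sulfurs on joined rings. The hot reagent can expel a sulfur and fuse a new ring, possibly because that ring is aromatic. The methyl signals vanish just as hoped, so the wrong compound looks right.

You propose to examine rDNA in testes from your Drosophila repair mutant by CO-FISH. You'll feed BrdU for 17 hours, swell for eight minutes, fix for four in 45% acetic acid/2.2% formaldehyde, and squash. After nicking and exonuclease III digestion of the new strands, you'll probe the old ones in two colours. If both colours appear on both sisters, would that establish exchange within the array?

Your DNA also passes through reactive conditions before you inspect it, so the pattern could be a product of the preparation. Like the tag, the acid probably breaks something you assume is intact, in this case the old strand. Exonuclease could then remove stretches of it. Like the vanished methyl signals, mixed colours would have two explanations, and you might blame the mutant for exchanges that never occurred.

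Even four minutes in that fixative can give signal independent of BrdU. Please use 13% acetic acid/4% formaldehyde for the same time. You can't omit fixation as the biochemist omits the tag, so omit BrdU from some sibling males and process them identically. Their slides should be essentially blank before you call any exchange.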